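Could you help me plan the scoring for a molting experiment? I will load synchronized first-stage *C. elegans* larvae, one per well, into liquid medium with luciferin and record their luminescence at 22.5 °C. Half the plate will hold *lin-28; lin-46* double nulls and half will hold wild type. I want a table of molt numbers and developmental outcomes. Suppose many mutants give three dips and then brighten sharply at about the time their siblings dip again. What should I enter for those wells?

The telling detail is that the brightening sits where the fourth dip belongs. In this double mutant in liquid, about half the animals do this, and they fail to shed the pharyngeal cuticle properly. Vulval bursting also raises the signal, so the trace alone could lead you to blame the wrong tissue, while a dip count would miss what is likely an attempted molt.

Enter "suspected defective molt" for now, numbering molts by their order in each trace. Stop the run after the rise, which at your temperature you can do 52 hours after loading the larvae. Recover the animals from their wells, keeping each matched to its trace, and include mutants from the same plate that dipped four times.

Under differential interference contrast (DIC), look for old cuticle attached at the mouth or a partly torn-out pharynx, and check the vulva for rupture. Don't enter the rise as the time of death, because affected animals go on to accumulate late-stage embryos. Wherever you confirm failed shedding, report three completed molts and a defective fourth, in liquid at 22.5 °C.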